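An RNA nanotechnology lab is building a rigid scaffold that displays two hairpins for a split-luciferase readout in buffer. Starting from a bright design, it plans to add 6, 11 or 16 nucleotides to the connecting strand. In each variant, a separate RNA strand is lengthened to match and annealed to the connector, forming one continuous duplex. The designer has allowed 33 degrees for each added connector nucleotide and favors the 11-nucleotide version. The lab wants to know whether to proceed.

Proceed with the 11-nucleotide version and keep the calculation as written.

The reasoning starts from the source of the light. Two enzyme halves must meet, and on a rigid scaffold their relative position is set by the helix between their hairpins. Adding P base pairs rotates one by about 33 × P degrees and moves it about 0.28 × P nm. If N added nucleotides pair among themselves, P is about N/2, and using N doubles the estimates. Here a separate strand supplies every partner, so P equals N.

The work then follows in the usual order.

1. Fold each two-strand assembly and confirm that it gains 6, 11 or 16 pairs.

2. Convert these to rotations of about 198, 363 and 528 degrees, with extensions of about 1.7, 3.1 and 4.5 nm.

3. Judge facing first and separation second. Eleven pairs completes a turn and should retain part of the original brightness. Six and 16 leave the halves on roughly opposite sides, where even flexible protein linkers may not lift signal above background.

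4. Measure a series from zero to 16 added pairs to find the real minimum and recovery. Separation by itself would give only a decline.

5. Compare the two hairpin orders before modifying stems or linkers.

6. Recheck adjacent lengths whenever a different reporter is used.

Express the readings relative to reporter with no RNA, and limit background with low-affinity SmBiT. Scaffolds with one hairpin or defective binding should remain dark, while a flexible tag gives a point of comparison. Titrate the assembled RNA and match its amount across designs, since a surplus separates the enzyme halves.

The angles are approximate, and their link to brightness has support from only one scaffold family. The length series will test it here, provided any dark assembly is checked for correct folding.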